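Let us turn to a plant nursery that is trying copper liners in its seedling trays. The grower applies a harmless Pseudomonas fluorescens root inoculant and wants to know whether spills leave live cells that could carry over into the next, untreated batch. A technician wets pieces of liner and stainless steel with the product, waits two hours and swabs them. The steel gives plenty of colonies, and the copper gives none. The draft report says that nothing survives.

Press contact plates onto unswabbed liner before accepting that conclusion. On copper, they can reveal a hundred to a thousand times as many colonies as swabs, so an empty swab plate is compatible with hundreds of recoverable cells. Steel gives you no warning, because there the two methods almost agree.

Why would that be? We think copper leaves cells injured. Laid straight onto gel, they can mend, whereas scrubbing and vortexing kill them. That explanation is inferred, and the size for this organism needs measuring.

So sample both metals both ways, using separate patches of equal size and the same wait, medium and incubation. Plate every drop from the swabs. For each metal, take mean log10 contact count minus mean log10 swab count. Then subtract steel's answer from copper's, and you have the extra gap due to copper. If swabs stay blank, use their detection limit and say "at least."

Keep the two sets of counts apart. For the grower's question, the contact counts matter most, though they cannot establish actual transfer to seedlings.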